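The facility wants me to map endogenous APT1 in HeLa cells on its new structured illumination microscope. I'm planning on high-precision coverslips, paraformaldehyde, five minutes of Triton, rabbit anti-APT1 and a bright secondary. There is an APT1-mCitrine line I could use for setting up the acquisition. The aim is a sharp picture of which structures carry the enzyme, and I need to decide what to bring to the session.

Better resolution won't recover a protein that my stain fails to label. These are still fixed HeLa cells, where Triton can leave endogenous APT1 undetected and retrieval with SDS and heat shows it mainly at mitochondria. The mCitrine line would steer me wrong, since its tag causes a Golgi and plasma membrane pattern.

Given that the outcome isn't the same in every lab, I'll bring four samples: control and APT1-knockdown cells, each prepared both ways. For retrieval, I'll replace Triton with half an hour in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, trying room temperature. Five minutes at 95°C follows, with the glass covered by liquid. After washing and an overnight block, I'll stain for APT1 together with mouse anti-TOM20.

I'll compare raw frames at matched exposure to see which signal goes away with knockdown. Two specific but conflicting patterns would send me to fractionation. Short of that, Triton stays if it works, and if only retrieval works, I'll spend the session on the retrieved coverslips.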